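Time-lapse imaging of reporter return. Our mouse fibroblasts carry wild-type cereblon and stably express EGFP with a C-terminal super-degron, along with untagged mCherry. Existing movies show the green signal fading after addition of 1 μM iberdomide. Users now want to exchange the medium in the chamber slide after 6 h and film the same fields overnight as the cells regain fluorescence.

The dose given beforehand decides whether washout works. After 0.1–1 μM, EGFP rises at 3 h but falls by 6 h, even with a second wash.

1. Treat with 10 nM for 6 h, because it depletes almost as fast, even with wild-type cereblon.
2. Rinse treated and vehicle chambers identically, so their EGFP/mCherry ratios stay comparable.
3. Inspect frames at 3, 6 and 24 h, since early brightening can mislead. Expect roughly 70% of baseline throughout.
4. If fluorescence relapses, lower the dose first, because more intensive washing is untested.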